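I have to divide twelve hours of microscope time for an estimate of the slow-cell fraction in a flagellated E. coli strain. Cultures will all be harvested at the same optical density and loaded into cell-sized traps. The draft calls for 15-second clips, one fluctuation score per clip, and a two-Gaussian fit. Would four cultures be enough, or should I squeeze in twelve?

Differences in growth phase would be the usual fear, but harvesting at matched density deals with that. Before counting replicates, I notice that every individual gets just a glimpse, from which we infer its character. If individuals pass through long-lived states, more glimpses of different individuals only sharpen a number that mixes states with types.

Our trapped swimmers can drop into prolonged slow spells and then resume. A 15-second clip inside such a spell looks like a slow cell. Twelve cultures would give me a narrower interval around an overestimate.

The hours should go first to finding how long each cell needs watching, since even a minute may be too short. I'll begin with five-minute recordings and calculate the standard deviation in sliding 5-second windows, divided by the empty-trap value. With a threshold between the two modes, assuming they appear, I can count cells that stay below it almost throughout, keeping time spent slow as a separate figure.

Then I'll truncate the recordings to one, two, three and four minutes. If that count keeps dropping with length, it's an upper bound and I need longer videos. Once it levels off, I'll fill the remaining hours with independent cultures.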